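Hind paw von Frey habits can mislead when you test the rat chin after nerve injury. In rats feeding from the tester's fingers, chin withdrawal thresholds lie near or above 15 g, where standard paw series end. Reading a lower threshold on the injured side as hypersensitivity is also unsafe. After unilateral mental nerve constriction, the injured side's threshold stays stable while the uninjured side's rises, reaching about twice the injured side's by three weeks.

A workable way to expose the chin is to train rats for 12 days to rear and eat biscuit continuously from your fingers, withdrawing it if they snatch. Nearly all learn. Exclude those that do not, and those that consistently respond to the weakest filament. Test blind in the home cage after an overnight fast, then feed them. Take three preoperative baselines and retest every few days after surgery.

Use 1.6, 2, 4, 8, 15, 26, 33 and 40 g filaments, starting at 8 g and pressing perpendicularly until the filament just bends. Step down after a flinch or fast withdrawal, and otherwise step up. Calculate the 50% threshold from six stimuli around threshold, assigning 40 g to non-responders. Compare each side with its own baseline and with shams, which reveals which side moved whatever the cause.

One possible explanation for the rise is that food reward in hungry rats engages descending pain inhibition, which works less well on the injured side. Reward alone is insufficient, since rewarded shams stay stable. Alternatively, constriction may dull both sides while true hypersensitivity masks the change on the injured one. Removing the reward therefore might not stop the drift, and a stable injured side does not prove normal sensitivity.

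As a check, plot raw thresholds for each side over time, and extend the series if readings pile up at 40 g. A fall on the injured side supports hypersensitivity, whereas a rise confined to the uninjured side cannot establish it.

These observations apply to fasted, hand-fed male Sprague–Dawley rats over three weeks. Partial tight ligation produces no clear mechanical side difference. For heat testing in fed, resting rats, the uninjured side remains a usable control after constriction. Females, other strains, mice, the whisker pad, non-feeding mechanical assays and later times are untested, so assume neither the same thresholds nor a stable opposite side there.

By default, test the chin of feeding rats with filaments reaching 40 g, and judge each side against its own baseline and shams before interpreting any side difference.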